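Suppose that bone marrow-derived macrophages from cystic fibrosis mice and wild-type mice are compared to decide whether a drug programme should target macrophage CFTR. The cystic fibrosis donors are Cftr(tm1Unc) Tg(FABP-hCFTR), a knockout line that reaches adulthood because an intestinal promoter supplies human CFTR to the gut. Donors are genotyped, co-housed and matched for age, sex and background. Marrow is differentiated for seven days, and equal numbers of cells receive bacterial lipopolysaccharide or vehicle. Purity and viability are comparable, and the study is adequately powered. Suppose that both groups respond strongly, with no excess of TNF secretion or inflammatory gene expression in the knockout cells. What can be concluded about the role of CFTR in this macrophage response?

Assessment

Matching, co-housing and comparable purity and viability leave little room for donor or culture differences to cancel a genotype effect, and adequate power makes a large chance miss unlikely. Seven days of differentiation removes much of the influence of the diseased animal. That limits extrapolation to airway macrophages, but suits a question about CFTR acting within the cell.

A strong response shows that the stimulus worked, although a saturating dose could conceal a shift in sensitivity. Nothing given establishes saturation, and both secretion and gene expression agree, so this mainly confines the result to the dose and timing tested.

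More fundamental is whether the knockout macrophages actually lack CFTR. Genotyping confirms disruption of the mouse gene, but every cell also carries the human transgene, whose product can evidently substitute for the mouse channel because it rescues the gut. An intestinal promoter favours expression there without guaranteeing silence elsewhere, since transgene activity also depends on insertion site and copy number. Macrophages normally express very little CFTR. Leakage that is trivial by intestinal standards could therefore approach their normal supply. Both groups would then have functional channel and respond alike, exactly as they would if CFTR were irrelevant. Neither more donors nor better matching would distinguish those cases.

Human CFTR expression in these cultures is not established, and its likelihood is hard to judge from the description. It is directly testable, however, whereas an assay specific to mouse Cftr would miss it and appear to confirm a clean knockout.

The secure conclusion is only that macrophages from this line show no excess response under these conditions. Unintended rescue is a plausible enough risk that the result should not yet count against the drug target. Test the differentiated cells, with and without lipopolysaccharide, for human CFTR transcript, using transgenic intestine and reactions lacking reverse transcriptase as controls. If it is present, repeat the comparison with transgene-free knockout marrow before calling CFTR dispensable for this response.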